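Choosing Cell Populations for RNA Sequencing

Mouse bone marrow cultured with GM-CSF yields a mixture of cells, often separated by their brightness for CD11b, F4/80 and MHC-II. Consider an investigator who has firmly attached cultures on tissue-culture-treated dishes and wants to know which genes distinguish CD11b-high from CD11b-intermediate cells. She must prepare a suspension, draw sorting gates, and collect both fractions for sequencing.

A cell's brightness at the sorter reflects its harvest as well as its biology. Warming Accutase until these cultures release can remove part of the CD11b signal, so truly bright cells may enter the intermediate gate and blur the expression comparison. Roughly half the cells may need scraping anyway.

The essential precaution is to restrict digestion to ten minutes at room temperature and finish mechanically. Wash a 10 cm dish with calcium- and magnesium-free PBS, then add 4 mL of Accutase for that interval. Move released cells to cold medium containing 10% serum. Recover the many remaining cells by gentle scraping in cold PBS, and pool both portions. Pellet at 300 × g for ten minutes, wash, and add antibodies and a viability dye.

Evidence for these conditions is modest, and even unwarmed enzyme can shift F4/80 and subset frequencies. Before sorting, therefore, compare intensities, proportions and viability with cultures scraped after 15 minutes in EDTA on ice. An Accutase-to-EDTA intensity ratio below one, beyond replicate variation, calls for briefer digestion or EDTA. The reference is itself imperfect, since it can kill nearly a third of the cells.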